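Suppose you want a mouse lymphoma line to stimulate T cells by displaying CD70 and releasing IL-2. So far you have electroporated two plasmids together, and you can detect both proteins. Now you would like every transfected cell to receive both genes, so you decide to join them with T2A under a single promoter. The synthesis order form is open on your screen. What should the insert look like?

Put CD70 first, then T2A, then IL-2. CD70 keeps its signal anchor, gets no signal peptide and loses its stop codon. IL-2 keeps both its signal peptide and its stop.

Some of you will object that this hangs about twenty residues on the receptor-binding end of CD70. It does, and that may reduce potency. But CD70 is a type II membrane protein, and when such a protein follows a secreted one through 2A, it can all but vanish from the surface. Meanwhile the cytokine comes out as usual, so your ELISA gives no warning. A native C-terminus is of little use on a ligand that is never displayed.

We don't know the mechanism, and the support is narrow, coming from 4-1BBL paired with IL-12. For CD70, treat it as your starting hypothesis. Make both orders and run them beside the original two plasmids, with total DNA held equal. Two days later, do flow cytometry on intact cells and an ELISA on the medium, and keep only a design that delivers both proteins.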